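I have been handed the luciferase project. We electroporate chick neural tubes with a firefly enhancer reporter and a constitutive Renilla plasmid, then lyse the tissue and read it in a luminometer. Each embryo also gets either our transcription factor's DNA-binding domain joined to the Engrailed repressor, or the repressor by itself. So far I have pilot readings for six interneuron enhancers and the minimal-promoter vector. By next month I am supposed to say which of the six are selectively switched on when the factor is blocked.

My first impulse is to divide firefly by Renilla, run six t-tests, and report whatever goes up. But a repressor fusion can raise enhancers that have nothing to do with the factor, perhaps through nonspecific activation or extra differentiation. The repressor-only embryos will not share that rise. Renilla corrects for delivery and need not track it, and the minimal-promoter vector may be too silent to reveal it. I need a working enhancer that has no particular reason to respond.

So I will choose one, preferably several, from unrelated neural tube cell types and put them in the same firefly backbone. Each must read well above the blank at harvest, and our factor must not specifically control either the enhancer or its cell type. I will keep the empty vector for leakiness and add one reporter known to rise and one known to fall under blockade.

Every reporter gets both effectors separately, always with Renilla. I want about four embryos per combination, and then an independent repeat.

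For each reporter, F is mean firefly/Renilla with the fusion divided by that mean with the repressor alone. The number that decides things is S = F(candidate) / F(reference). I will call a candidate only if it rises significantly and S is clearly above 1 both times. To test that, I can fit a reporter-by-effector interaction to the log readings and require the multiplicity-adjusted interval for S to sit above 1. Anything that merely keeps pace with the reference gets labeled indistinguishable from background.

Before trusting this, I will check that the known reporters move oppositely and that no reading is saturated or near the blank. A two-color experiment can then establish which cells use each hit.

Background might be 2- to 4-fold, but support for that range is narrow, so my references must set it. I could miss modest responses, and passing will not prove direct regulation.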